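A sandwich assay measures a substance by catching it with one antibody and detecting it with another. For purified lipoarabinomannan, a mycobacterial glycolipid, sensitivity improves once its esters are stripped off, probably because they obstruct the antibodies.

Detergent partitioning identifies lipid-anchored proteins by drawing them out of water. Aggregated ones partly fail to move until denatured, probably because their anchors face inward. In each case, an inaccessible feature passes for a missing one.

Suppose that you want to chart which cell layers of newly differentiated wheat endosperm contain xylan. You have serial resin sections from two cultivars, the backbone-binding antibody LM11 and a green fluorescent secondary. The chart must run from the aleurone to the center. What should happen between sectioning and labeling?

Again, detection hangs on one feature, and will fall short wherever that feature is most obstructed.

| Target | Feature sought | Possible cover | False reading |
|---|---|---|---|
| Glycolipid | Antibody sites | Esters | Little antigen |
| Protein | Anchor | Aggregation | Unanchored |
| Xylan | Backbone | Side groups | Xylan-free layers |

Which cover matters must be learned by experiment. In differentiated oat, arabinofuranosidase unmasks only some xylan, and three to four layers under the aleurone need NaOH, probably to remove acetyl groups. To check wheat, swell the walls for 30 minutes in 2 M urea and wash. Give adjacent sections buffer, arabinofuranosidase or NaOH, initially 0.1 M for 30–60 minutes. Rinse until neutral, label, and chart from the mildest alkali treatment at which labeling levels off.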